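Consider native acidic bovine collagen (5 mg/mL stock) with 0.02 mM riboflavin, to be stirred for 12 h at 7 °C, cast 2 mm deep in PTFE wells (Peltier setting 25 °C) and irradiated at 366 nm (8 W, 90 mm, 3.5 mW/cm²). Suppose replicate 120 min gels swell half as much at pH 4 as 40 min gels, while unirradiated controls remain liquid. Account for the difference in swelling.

The 120 min gels swell less because they are more densely crosslinked. They receive about 25 J/cm², compared with 8.4 J/cm² at 40 min. Excited riboflavin oxidises susceptible collagen side chains, directly and through reactive oxygen species, creating covalent links such as dityrosine between molecules. At pH 4, collagen carries a net positive charge and its counterions draw water in. A network with more junctions resists that expansion more strongly and reaches equilibrium at a lower water content. The liquid controls confirm that setting requires light.

Could two hours under the lamp have denatured the collagen instead? That would require warming to the mid-thirties Celsius. Even if all 3.5 mW/cm² were absorbed, conduction through 2 mm of solution and a few millimetres of PTFE to the 25 °C stage would limit the rise to roughly a degree. That rise levels off within minutes, so both groups stay well below denaturation.

The halved swelling thus reflects a tighter network produced by the threefold light dose.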